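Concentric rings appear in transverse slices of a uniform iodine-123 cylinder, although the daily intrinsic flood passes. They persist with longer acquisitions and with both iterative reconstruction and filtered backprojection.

This is almost certainly detector nonuniformity under your imaging conditions. A fixed defect traces a ring as the camera rotates, and reconstruction amplifies errors of even 1% near the axis. A daily intrinsic flood has too few counts to show these, omits the collimator and usually uses another isotope.

There are three causes to consider, likeliest first.

- The uniformity map may be stale or unsuitable for iodine-123. Check the 159 keV peak, then acquire a new map using the manufacturer's iodine procedure.
- A collimator may be damaged. Inspect it for dents, then swap or replace it, since correction only handles minor defects.
- The map may be noisy or not applied to SPECT acquisitions. Check the protocol and reacquire it at the specified counts, often 100 million or more.

To separate them, acquire intrinsic iodine-123 and extrinsic floods of at least 30 million counts per head. A cobalt-57 sheet is adequate for finding collimator damage. A defect seen only extrinsically implicates the collimator, while one seen intrinsically implicates the detector or map. The ring's radius gives the defect's distance from the projected rotation axis.

Repeat the cylinder afterward, positioned a few centimeters off center. Detector rings stay centered on the rotation axis, while phantom or attenuation correction artifacts follow the cylinder. If rings survive recalibration, request service and review recent patient scans.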